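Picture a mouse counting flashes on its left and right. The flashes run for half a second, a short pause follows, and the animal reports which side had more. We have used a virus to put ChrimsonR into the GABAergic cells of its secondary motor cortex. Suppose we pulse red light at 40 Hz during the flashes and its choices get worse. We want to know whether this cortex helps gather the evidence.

We cannot tell yet, because we may have silenced the pause too. Channel and synaptic kinetics suggest a quick recovery, but the network can take far longer. Just ten pulses a second, each 2 ms at 2 mW, can keep cortex quiet, and driving it harder can leave inhibition behind. Support for that figure is slim, so record from awake animals across several rates. Take the lowest that silences fully, and confirm that firing resumes promptly. Do this region by region, because the superior colliculus can require twenty pulses a second.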